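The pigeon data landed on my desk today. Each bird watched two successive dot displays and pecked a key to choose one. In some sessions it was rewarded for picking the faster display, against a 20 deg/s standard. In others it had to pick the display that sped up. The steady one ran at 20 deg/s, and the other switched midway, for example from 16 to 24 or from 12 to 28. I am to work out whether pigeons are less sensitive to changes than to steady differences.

What could a bird use to earn its food? On a 16-to-24 trial, it could ignore the switch and pick whichever display finished faster. That is 24 against 20, a difference of 4. If I record the step of 8, I double its apparent threshold. If I also divide by 16, a Weber fraction of 0.20 turns into 0.50.

So I need to score the difference between displays. I will fit change accuracy against d = end speed − 20, and ordinary accuracy against Δ = test speed − 20. Both thresholds get read at 75% correct and plotted as d/20 and Δ/20. The full step can go in a labelled second analysis.

Next I want d/Δ for each bird, with a confidence interval. Assuming equal, independent Gaussian noise on each speed estimate, comparing end speeds predicts 1. Comparing the changes within the displays predicts 0.71, which would still look 1.41 times worse as a full step. A ratio reliably above 1 would suggest a real cost.

A ratio near 1 would not prove which cue the birds use. To isolate the switch itself, I would need new sessions with base speeds varying widely between displays.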